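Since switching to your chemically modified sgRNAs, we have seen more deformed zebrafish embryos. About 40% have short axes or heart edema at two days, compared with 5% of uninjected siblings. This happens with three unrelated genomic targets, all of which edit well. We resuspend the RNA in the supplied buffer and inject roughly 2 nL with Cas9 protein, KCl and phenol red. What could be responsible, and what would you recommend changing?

The likeliest cause is too much active Cas9 complex, since modified guides are more stable and the old dose may now be excessive. Three unrelated targets argue against a gene-specific effect.

1. Recheck the RNA concentration, calibrate the drop in oil, and inject 1 nL. Try your current mix alongside two- and fourfold dilutions, with guide and Cas9 near 1:1 molar.
2. In the same clutch, inject buffer with KCl and phenol red, Cas9 alone, and guide alone. Toxicity without either component implicates volume or buffer, so dilute with nuclease-free water and keep KCl near 300 mM or below.
3. If only the guide control is toxic, ethanol-precipitate and wash the RNA to remove synthesis residues, or request a replacement lot.

Score deformities and editing at two days, and keep the lowest dose that edits well.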